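Check recombination couplings even when the ground state is far away

A large energy gap to the ground state does not protect a recombination coupling from multistate effects. In the donor–buckybowl complex truxTTF·C30H12, whose charge-transfer (CT) states lie among locally excited states, two-state fragment charge difference (FCD) gives some recombination couplings roughly 30 to 100 times larger than multistate FCD, despite gaps near 3 eV. Nonadiabatic rates scale with the coupling squared, so the choice of scheme shifts those rates by three to four orders of magnitude. Separation couplings in this complex change far less, up to about threefold and in either direction.

Be alert whenever you calculate recombination in a donor–acceptor system whose CT and locally excited states lie within a few tenths of an electronvolt. Agreement between the schemes for separation does not vouch for recombination. Neither does fairly pure CT character: one such state's coupling can change about a hundredfold while that of an equally pure state stays put.

The two-state formula multiplies the off-diagonal charge difference by the energy gap, so a large gap magnifies any error in that term. A likely explanation for the disagreement is that neglected mixing with nearby excited states inflates the two-state values. Alternatively, the multistate values could be too small.

Multistate FCD is a workable remedy, though it is not established as more accurate. Build the donor-minus-acceptor charge matrix over the ground state and all low-lying locally excited and CT states together. Diagonalize it, and group the eigenvectors into neutral and CT blocks, with eigenvalues near 0 and ±2. Transform the Hamiltonian into this basis and rediagonalize within each block. The elements between blocks are the couplings, including those for recombination.

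Results differ between labs, so check your own system rather than borrowing these sizes as correction factors or limits. From one excited-state calculation, compute the couplings with two-state FCD, multistate FCD, and multistate FCD with a few more states. This shows whether the scheme matters and whether the multistate values are stable.

When the excited states are crowded, rely on a two-state recombination coupling only if it survives this comparison. Otherwise, try multistate FCD first, with the ground state included, and report how much the rate depends on the scheme and the number of states.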